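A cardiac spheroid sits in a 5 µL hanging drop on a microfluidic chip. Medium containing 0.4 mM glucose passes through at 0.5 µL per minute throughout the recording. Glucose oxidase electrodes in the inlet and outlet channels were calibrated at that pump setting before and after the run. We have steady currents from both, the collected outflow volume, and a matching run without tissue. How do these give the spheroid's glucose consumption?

A hasty analysis would see a tiny drop with oxidase electrodes and correct for stored peroxide, fitting decay constants that these steady currents cannot supply. Following the signal from its source shows why.

1. The enzyme consumes glucose and makes hydrogen peroxide, which the electrode oxidizes to produce current.

2. In a stagnant drop, the peroxide amount p follows dp/dt = kE·g − kP·p. Here g is the glucose amount, and kE and kP are the enzyme and clearance rate constants. Clearance can take hours, so current may stay high while glucose falls. That situation calls for an enzyme-free electrode, tissue-free drops, and a two-species model if the interference is substantial.

3. Here, medium moves at 0.5 µL per minute throughout. Escaping peroxide is carried away, just as it was during calibration. Ordinary conversion therefore applies: C = (I − Ib)/S, where I is current, Ib is background, and S is that electrode's slope. Confirm that the slopes before and after the run agree, then calculate the inlet and outlet concentrations, Cin and Cout.

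4. Glucose enters at Qin·Cin and leaves at Qout·Cout, where Q is volumetric flow. Obtain Qout by dividing the collected volume by the collection time, with the collection vessel protected from drying. This accounts for evaporation from the drop.

5. Let U be spheroid uptake and B be consumption by the sensors and any other background losses. Conservation of glucose gives dg/dt = Qin·Cin − Qout·Cout − U − B.

6. At steady state, dg/dt is zero, so U + B = Qin·Cin − Qout·Cout.

7. Without tissue, U is zero, and the same calculation gives B.

8. Subtract to obtain U = Qin·Cin − Qout·Cout − B. Flows in µL per minute and concentrations in mM give nmol per minute.

Report that value, provided the difference from the tissue-free run clearly exceeds the measurement noise.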